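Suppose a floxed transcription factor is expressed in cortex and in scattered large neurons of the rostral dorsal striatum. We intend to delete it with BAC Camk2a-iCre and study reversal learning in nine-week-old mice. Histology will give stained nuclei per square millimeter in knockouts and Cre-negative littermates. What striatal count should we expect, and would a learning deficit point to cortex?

Of N positive nuclei in controls, let a fraction f be cholinergic. This driver recombines in a fraction r of those interneurons, about 0.8, besides projection neurons. Deletion therefore removes about N × f × r signals, leaving roughly N × (1 − f × r), provided other expressing cells are spared and old protein clears. If all are cholinergic, about a fifth remain. Co-stain both genotypes for choline acetyltransferase and the factor to obtain f and check survival. If interneurons lose the factor, test their contribution before calling the deficit cortical.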